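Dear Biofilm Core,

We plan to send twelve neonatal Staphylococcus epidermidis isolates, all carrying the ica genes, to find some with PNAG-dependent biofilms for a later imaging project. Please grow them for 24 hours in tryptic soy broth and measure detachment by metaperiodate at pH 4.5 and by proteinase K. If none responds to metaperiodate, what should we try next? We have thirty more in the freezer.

Dear colleagues,

Your screen selects on physical release, while its selecting reagent mainly changes the chemistry of a chain's subunits. A chain with altered links may still tether whatever it tethered before, so screens of this kind can reject the very samples they are meant to find.

In your case the chain is the polysaccharide PNAG. Even heavy producers can withstand metaperiodate, probably because opening sugar rings leaves the backbone uncut. You might discard good candidates and then lose more among the next thirty. Experience varies between labs, and some find every strain sensitive, so this needs testing on your isolates.

Before opening the freezer, let us retest the twelve, because a biofilm that withstands metaperiodate may still depend on PNAG. That remains true if our control detaches and your isolates are protease-sensitive. We would apply dispersin B, a PNAG-cleaving enzyme, at 20 µg/ml for 30 minutes at 30°C, beside metaperiodate and matched buffers. Since carrying ica doesn't prove production, we would also dot blot cell extracts with anti-PNAG antibody.

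Take forward any isolate that dispersin B detaches. If proteinase K detaches it too, label it as having a mixed PNAG and protein matrix.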